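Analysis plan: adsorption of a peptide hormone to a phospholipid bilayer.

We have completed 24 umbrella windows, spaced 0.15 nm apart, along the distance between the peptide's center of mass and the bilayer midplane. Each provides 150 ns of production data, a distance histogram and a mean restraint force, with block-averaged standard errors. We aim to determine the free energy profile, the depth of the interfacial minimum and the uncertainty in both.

We will infer two noise variances, one for histogram free energies and one for mean forces, together with the kernel of a Gaussian process. The block estimates will serve only for comparison. They omit kernel mismatch, and a fit held to them can shrink its length scale until it follows artifacts, corrupting the well depth.

The covariance will be C = K + blockdiag(σf²I, σd²I), where K is the joint value and derivative covariance of a squared exponential kernel with length ℓ and amplitude w. Window offsets will be marginalized. We will put broad normal priors on the logarithms of ℓ, w, σf and σd, allowing noise well above sampling error, and add the log priors to the leave-one-out score. All four parameters will be drawn with the No-U-Turn sampler. Profiles will be averaged over draws, with uncertainty combining the average conditional covariance and the covariance of the conditional means.

Inferred noise above the block estimates is expected. Multiple modes, or ℓ far below 0.15 nm, will prompt investigation. Because this approach has had little validation, we will compare with weighted histogram analysis in well-sampled regions and confirm that uncertainty grows when data are removed.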